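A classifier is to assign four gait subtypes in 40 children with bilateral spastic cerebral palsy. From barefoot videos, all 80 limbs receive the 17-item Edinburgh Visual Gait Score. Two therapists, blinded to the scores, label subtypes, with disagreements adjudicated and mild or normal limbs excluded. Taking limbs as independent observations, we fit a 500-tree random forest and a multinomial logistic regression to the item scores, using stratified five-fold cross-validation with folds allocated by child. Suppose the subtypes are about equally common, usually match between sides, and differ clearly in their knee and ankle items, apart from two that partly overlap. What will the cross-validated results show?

Since a child's two limbs usually share a subtype and probably have similar scores, we should consider whether the models could succeed merely by recognising a near copy of a training limb. That would require one limb to be in the training set while its partner was being tested. Allocating folds by child prevents this: each round trains on about 32 children and tests on about eight whom the model has never seen. The resemblance does mean that the limbs carry less information than the same number of unrelated ones, so the estimate's precision is closer to that of 40 observations than 80. It does not push the accuracy upwards.

Performance therefore depends on how well the items separate the subtypes. Knee and ankle positions are what therapists use to distinguish these patterns, and here those items differ clearly, giving both models a strong, simple signal. With four about equally common classes, guessing would be right roughly 25% of the time.

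Both models should classify most limbs from unseen children correctly, far above chance, with knee and ankle items contributing most. Any gap between the forest and the regression will probably be hard to distinguish from variation among folds. The two distinct subtypes will be identified most reliably, and most errors will be exchanges between the two that partly overlap.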